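To find rare tumour cells in a blood sample, you have to remove the white cells, and the customary way is to reject anything bearing CD45. Unfortunately, some tumour cells bear it as well, probably borrowed from white-cell vesicles. They get classed as white cells and lost.

Or say you want to know whether gut bacteria can carry out a certain bile acid conversion. You look for the pathway's genes. In short bowel syndrome, several turn up even where the products are almost missing, probably from bacteria with related enzymes. Each time, we have treated shared property as proof of identity.

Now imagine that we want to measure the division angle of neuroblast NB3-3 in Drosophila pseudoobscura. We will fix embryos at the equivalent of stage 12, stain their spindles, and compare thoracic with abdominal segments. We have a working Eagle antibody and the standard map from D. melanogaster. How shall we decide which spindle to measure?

Eagle at the mapped spot is our CD45, or our bile acid gene. If another neuroblast shares it, we will record that cell's angle and perhaps announce a regional difference that NB3-3 doesn't have.

In melanogaster, the risk is real. Stage 12 thoracic hemisegments have five Eagle-positive neuroblasts, and abdominal ones four. The extra, Msh-positive cell, provisionally NB3-4, holds the expected spot, and NB3-3 is the Msh-negative cell just lateral to it. Whether our species does likewise needs checking. So validate Msh and Engrailed stains, and examine every Eagle-positive neuroblast in both regions. A conserved pattern should give you just one that lacks both markers. Confirm it with Ems, and measure its spindle.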